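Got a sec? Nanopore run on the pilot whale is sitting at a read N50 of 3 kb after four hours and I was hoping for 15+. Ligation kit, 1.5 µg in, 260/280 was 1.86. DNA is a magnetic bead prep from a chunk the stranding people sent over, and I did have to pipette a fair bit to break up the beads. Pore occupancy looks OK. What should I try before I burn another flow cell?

My best bet is that the DNA was already short, as it often is from stranded animals. Pipetting beads costs some length, but rarely takes you down to 3 kb, and 260/280 says nothing about size. With good occupancy, the flow cell is probably fine.

Run the leftover extract, plus any spare library, on a genomic TapeStation or a 0.6% gel beside uncut lambda.

- If you see a broad smear with plenty above 20 kb, short molecules are crowding out the long ones. Size select 3 to 5 µg with Short Read Eliminator XS, which depletes below about 10 kb, and expect to lose half or more.
- If nearly everything is below 10 kb, size selection will leave very little. Re-extract about 25 mg with a Monarch HMW kit or phenol-chloroform, using wide-bore tips and letting it dissolve overnight. If that is also short, the tissue is the limit.
- If the extract is long, look at the library prep. Use Long Fragment Buffer for the final washes, mix by flicking, and elute for 10 to 15 minutes at 37 °C.

The N50 won't climb, so unless these reads are useful, stop now, do a nuclease wash and refrigerate the cell in storage buffer. After only four hours, it should take another library. Check the pore count before reloading.

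Meanwhile, ask the stranding team for the decomposition code, storage history and other available tissues. You want skin or muscle frozen promptly from a fresh carcass, or EDTA blood if it stranded alive. Avoid liver and blubber, and cut your piece without thawing the block.

If this chunk is all there is, 3 kb reads will still serve for a mitogenome and mapping to a reference. For a de novo assembly, I'd hold out for a fresher animal.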